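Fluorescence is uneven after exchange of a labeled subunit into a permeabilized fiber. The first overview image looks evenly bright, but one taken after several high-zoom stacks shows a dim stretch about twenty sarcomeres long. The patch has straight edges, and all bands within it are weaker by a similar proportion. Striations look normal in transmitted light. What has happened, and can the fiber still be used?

The patch is almost certainly photobleaching from the high-zoom stacks. It appeared after imaging, its straight edges fit a scan boundary, and all the bands have lost a similar fraction of their signal. Zooming in concentrates the light on a smaller area, and each slice also exposes the planes above and below it. Uneven exchange would have shown in the first overview.

To confirm it, overlay the saved stack positions on the later overview. Twenty sarcomeres is roughly 40 to 50 µm, which should match the scanned field. If the positions weren't saved, repeat a stack on an expendable stretch with the scan rotated, and look for a new patch at that angle.

The fiber is very likely still usable. Take intensity measurements and exchange estimates from unexposed regions, leaving a margin of several sarcomeres. The patch can still give sarcomere length and band positions, but exclude it from polarization measurements, since polarized light preferentially bleaches probes at certain orientations. Little recovery is expected if the subunit is firmly bound.

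Mechanics needs one more check, because bleaching generates reactive oxygen species that can damage proteins without altering resting striations. Activate the fiber, compare maximal force with any earlier value, and watch the patch. If its sarcomeres lengthen while their neighbors shorten, or force has fallen by more than about 10 to 15%, remount an unexposed segment or use another fiber. For precise kinetics or calcium sensitivity, a fresh fiber is safer.

Next time, focus in transmitted light, lower the laser power, and use fewer slices and less averaging, with pixels no smaller than the resolution requires. Record the important mechanics first, and move to a fresh region for each stack. If fading persists, add fresh glucose, glucose oxidase and catalase in a well-buffered solution, since the mixture gradually acidifies. A short time series on a spare region will show how many frames can be taken before losing 10% of the signal.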